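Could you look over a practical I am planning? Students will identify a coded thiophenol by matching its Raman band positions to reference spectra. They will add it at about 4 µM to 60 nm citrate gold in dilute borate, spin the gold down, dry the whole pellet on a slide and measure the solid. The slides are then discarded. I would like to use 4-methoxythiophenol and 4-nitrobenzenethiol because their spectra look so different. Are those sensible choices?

The para group of a thiophenol determines whether this gold stays dispersed after coating at your dose. Electron donors with a Hammett σp below about −0.2, including methoxy, make it aggregate, whereas nitro leaves it suspended. When the product must be a dispersed tag, that is a reason to shortlist by σp before looking at spectra.

Your students, however, will dry the whole pellet and read band positions. Every sample ends up as packed gold, and clumping a few minutes earlier does not change which compound is on it. Choosing by spectrum is right for this exercise.

1. Make a 2 mM stock of each thiol in acetonitrile, and dispense the coded portions in a fume hood.
2. Have each student add 2 µL to 1 mL of gold, at 2.6 × 10¹⁰ particles/mL in 2 mM borate, pH 8.5.
3. Vortex the tubes and rotate them for 5 min.
4. Centrifuge for 10 min at about 5,500 rpm, adjusted so that your rotor pellets the gold.
5. Remove the liquid, transfer the solid in the last few microlitres to a foil-covered slide, and let it dry.
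6. Prepare reference spots from the known compounds in the same way, along with a solvent-only gold spot to reveal background bands.
7. Record spectra at several places on each deposit, keeping the laser power low enough to avoid damaging it.
8. Match the pattern of band positions to the references. The strong nitro band near 1336 cm⁻¹ is an easy starting point, but ask students to identify the methoxy compound by its own matching bands too.

The methoxy tubes may change colour before the spin, and students can simply carry on with them. Keep both compounds and run the practical as you planned it.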